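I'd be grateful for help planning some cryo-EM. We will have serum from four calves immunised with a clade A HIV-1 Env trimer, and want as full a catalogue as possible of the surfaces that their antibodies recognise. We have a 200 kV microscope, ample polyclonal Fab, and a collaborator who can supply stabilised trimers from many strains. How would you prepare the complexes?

You are attempting a census in which individuals are counted only if they turn up on the target you offer. The target that raised a response seems the most inclusive choice, yet it also accommodates all the most numerous binders, and these probably make the uncommon ones hard to detect.

For your calves, the risk is a catalogue rich in strain-specific antibodies and short of those against conserved surfaces. In negative-stain work on rabbit sera, the immunogen can miss fusion-peptide and gp41-glycan responses that another trimer of the same clade displays. That trimer may shed dominant binders, or may fall apart less readily when antibodies bind. Neither explanation is established, and I can't promise the same behaviour with cattle or in ice, so check it directly.

Ask your collaborator for a native-like clade A trimer that the calves have never seen, and confirm serum binding by ELISA. Around 85% amino acid similarity is a reasonable start, though the optimum is unknown. Divide each calf's Fabs between this trimer and the immunogen. Screen both in negative stain, using 15 µg trimer with 0.5–1 mg Fab overnight and then size exclusion, and scale both up for freezing. If new sites appear, repeat the matched complex to help exclude sampling variation. Build each catalogue from everything found on either trimer.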